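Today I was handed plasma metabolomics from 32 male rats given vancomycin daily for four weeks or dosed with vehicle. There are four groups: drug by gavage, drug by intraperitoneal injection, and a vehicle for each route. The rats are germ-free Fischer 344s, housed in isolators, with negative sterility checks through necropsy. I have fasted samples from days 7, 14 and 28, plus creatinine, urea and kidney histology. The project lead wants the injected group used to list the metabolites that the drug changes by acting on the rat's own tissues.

Can I read the injected group as showing host effects alone? In ordinary rats I couldn't assume so. Vancomycin is poorly absorbed and mostly leaves in urine, yet repeated intraperitoneal doses can lower secondary bile acids and hippuric acid much as oral doses do, possibly because some reaches the intestine in bile. My list could then include bacterial effects.

But that requires gut bacteria, and these rats were germ-free to the end. Any drug that reached the intestine had no community to disturb. The ordinary comparison of injected drug with injected vehicle answers the question, and I don't need fecal drug assays or community sequencing to justify it.

Here is my plan.

1. I'll check the pooled quality controls and run order, and confirm that fasting and bleeding times matched across groups.
2. I'll drop metabolites that are below detection in nearly all samples. Bacterial products such as deoxycholic acid should be among them.
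3. I'll take log10 of each value and fit treatment group and day as fixed effects, with rat as a random effect, because three bleeds from one animal are not independent.
4. I'll contrast injected vancomycin with injected vehicle, which accounts for the handling and the injections themselves. Raising 10 to the power of that contrast gives the fold change.
5. I'll control the false discovery rate across metabolites and plot each hit by day, to see whether it persists or depends on one animal.
6. I'll compare the hits with creatinine, urea and histology. Vancomycin can injure kidneys, and although that counts as a host effect, the lead will want to know which changes may follow from it.

The gavage group gets its own contrast against gavage vehicle in a separate table. I'll deliver the injected list as requested, described as host responses to vancomycin in germ-free rats.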